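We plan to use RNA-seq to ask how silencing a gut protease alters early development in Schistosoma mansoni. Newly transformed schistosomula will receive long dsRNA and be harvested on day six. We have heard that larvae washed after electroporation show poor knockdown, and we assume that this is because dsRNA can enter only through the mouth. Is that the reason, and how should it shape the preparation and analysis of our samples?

Basis for the design. Washing after the pulse leaves gut transcripts near their normal level and tegument transcripts at roughly half. Soaking alone depletes both by more than three quarters, and an added pulse makes no clear improvement. Strong knockdown under these conditions therefore depends on dsRNA staying in the medium.

The route of entry is less certain than we assumed. Swallowing is the best-supported account, as labelled dsRNA gathers in the gut within about an hour and a half of transformation. Seeing it there does not exclude other routes, however, and a pulse could also perform badly because its settings deliver little. We will describe uptake by mouth as probable and base the choice of method on measured knockdown.

Step 1. We will culture about 400 unpulsed larvae per 1 ml of Basch Medium 169 containing 5% serum and 30 µg/ml long dsRNA. The dsRNA will remain until harvest on day six. No culture will receive more than 90 µg/ml, since the resulting harm would buy no further silencing and could distort expression profiles.

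Step 2. Findings on delivery are not uniform across laboratories, so a pilot will set this soak against our usual electroporation procedure in at least two independent batches. Each method will have its own irrelevant-dsRNA control.

Step 3. We will measure the protease transcript by day-six qPCR. With ΔCt defined as target Ct minus reference Ct, and ΔΔCt as treated ΔCt minus control ΔCt, the fraction remaining is 2^(−ΔΔCt), provided both assays amplify efficiently. For this project, we will require a quarter or less to remain.

Step 4. Sequencing comparisons will pair silenced and control larvae from the same batch and delivery method, with batch included in the model.

If soaking meets our threshold and is no weaker than electroporation, all libraries will be prepared from soaked larvae.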